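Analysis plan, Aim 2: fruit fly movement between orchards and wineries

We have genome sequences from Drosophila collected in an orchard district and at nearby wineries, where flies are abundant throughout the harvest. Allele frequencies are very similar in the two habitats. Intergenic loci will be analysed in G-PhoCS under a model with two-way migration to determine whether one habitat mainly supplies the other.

We will report gene flow as high and directionally unresolved if either estimate exceeds about one migrant per generation. Beyond this approximate boundary, reruns can alter magnitude and reverse direction, probably because the populations are almost freely interbreeding. At least three independently seeded chains will each be converted (Nm = scaled migration rate × recipient θ / 4) and presented individually. We will name a source habitat in that range only if the chains concur and replicated analyses of simulations matching our design recover one-way flow without making symmetric flow appear unequal.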